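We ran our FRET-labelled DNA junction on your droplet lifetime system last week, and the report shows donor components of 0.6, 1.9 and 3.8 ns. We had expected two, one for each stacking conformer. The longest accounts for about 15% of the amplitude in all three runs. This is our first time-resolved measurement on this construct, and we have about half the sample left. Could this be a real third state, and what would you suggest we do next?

It could be, but the likelier explanation is donor without a working acceptor. A lifetime of 3.8 ns is typical of many unquenched donors, and 15% is a common level for missing or bleached acceptor, or unincorporated donor strand. A fixed fraction of one preparation would reproduce in every run. If so, the 0.6 and 1.9 ns components are plausibly your conformers, with FRET efficiencies near 84% and 50%.

Start by measuring a donor-only junction in the same buffer, or the donor strand paired with an unlabelled complement. A lifetime near 3.8 ns supports this reading, and we can then refit your existing data with it fixed.

Next, use a small aliquot for a native gel imaged in both dye channels, which reveals free strand and incomplete assemblies. An absorbance spectrum checks the dye ratio without consuming sample. If either looks wrong, reanneal with a slight excess of the other strands and gel purify.

Keep the rest for a short magnesium titration in a cuvette, starting in your original buffer. If that first decay differs from the droplet one, suspect the interface, which can distort DNA decays at low salt in perfluorodecalin with perfluorooctanol. If those were your conditions, we can compare both formats at 150 mM NaCl. Junction states should respond as it unfolds at low magnesium, while a donor-only fraction stays constant. If the long component shifts, or survives purification with an intact acceptor, single-molecule FRET with alternating excitation would show whether it is a real low-FRET state.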